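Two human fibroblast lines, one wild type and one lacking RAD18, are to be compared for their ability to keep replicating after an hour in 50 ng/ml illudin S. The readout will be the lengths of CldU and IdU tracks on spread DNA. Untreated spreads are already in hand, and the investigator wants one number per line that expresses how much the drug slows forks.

A track reports fork movement only while its label is present, whereas the effect of illudin S grows for hours after washout, probably because the drug needs reduction before it forms adducts.

Write track length as L = v × t, where v is mean fork speed and t is pulse duration. A 30-minute pulse of 25 µM CldU before treatment measures the undamaged speed, v₀. An equal pulse of 250 µM IdU, starting g hours after washout, measures v(g). The durations cancel, giving:

median IdU length / median CldU length ≈ v(g) / v₀.

At g = 0, even deficient cells may barely have slowed, so immediate labeling can hide their defect. Therefore, wash out the drug and wait about three hours in plain medium before IdU.

This formula needs only two length distributions. Contiguous tracks can be sacrificed, and neighboring tracks should not be paired. Vehicle ratios with the same gap should be near one.

The derivation does not fix g, and evidence for three hours is thin. Check zero, one and three hours, choosing the shortest that clearly distinguishes PCNA-K164R cells from wild type.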